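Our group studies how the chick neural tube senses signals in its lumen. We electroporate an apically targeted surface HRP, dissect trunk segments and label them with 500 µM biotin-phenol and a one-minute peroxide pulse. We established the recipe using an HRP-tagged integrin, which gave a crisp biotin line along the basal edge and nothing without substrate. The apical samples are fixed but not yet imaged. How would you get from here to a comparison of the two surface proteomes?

Image the apical samples first, because they provide the informative test. Your recipe can deposit most biotin on basement membrane wherever the enzyme sits. The integrin already lies there and would look convincing either way. Omitting substrate abolishes near and far labelling alike.

Stain for HRP and biotin, then draw intensity profiles from the lumen past the basal edge. If biotin peaks away from HRP, reduce radical production. Give matched segments 500, 50, 40, 20 or 10 µM substrate for half an hour, followed by 1 mM peroxide for a minute. You could instead try a 15-second pulse.

Subtract background from the apical and matrix biotin intensities, and divide the former by the latter for each cell. Select conditions where this ratio is large, the peaks overlap and labelling is visible across embryos. These doses draw on limited work in flies, so extend the range if necessary.

Optimise the basal construct separately, with an apical sample alongside to expose spreading, and recalibrate whenever the dissection changes. Begin proteomics only after those images agree with the baits.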